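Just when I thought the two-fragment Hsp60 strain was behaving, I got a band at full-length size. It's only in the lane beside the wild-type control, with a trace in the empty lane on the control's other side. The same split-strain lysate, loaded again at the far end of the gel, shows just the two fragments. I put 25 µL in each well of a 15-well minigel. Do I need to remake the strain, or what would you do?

No, keep the strain. This is almost certainly spillover from the wild-type control, since it also reached the empty lane, and the same lysate is clean further away. Many 15-well minigels hold only about 15 µL per well, so 25 µL probably overflowed.

For a clean figure, I'd rerun it with these changes:

- Load 10 to 12 µL, using more concentrated lysate or a 10-well gel if you need more protein.
- Put a lane of sample buffer between the control and the split strain.
- Rinse the wells, load slowly with gel-loading tips, add the control last and start the run promptly.

Take a long exposure too. Only if a full-length band persists well away from the control would I make fresh lysate and check by PCR for intact HSP60.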